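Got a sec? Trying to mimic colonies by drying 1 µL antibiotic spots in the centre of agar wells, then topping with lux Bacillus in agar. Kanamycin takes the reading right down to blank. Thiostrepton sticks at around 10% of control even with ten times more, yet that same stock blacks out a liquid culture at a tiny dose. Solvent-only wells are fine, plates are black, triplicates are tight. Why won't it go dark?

Most likely the thiostrepton isn't reaching all the cells through the agar. It's barely soluble in water, so it stays near the dried spot while cells at the edge keep glowing, and the reader sums the whole well. Adding more just leaves more solid, whereas kanamycin dissolves and spreads.

1. Image the plate with a long exposure. A dark centre with a glowing rim would confirm it.
2. Add the reporter in broth instead, 100 µL for a 96-well plate, so the drug can spread more freely. Check that the same spots now read at blank.
3. If they still glow, spread the same dose over the whole surface in 10 to 20 µL, with a matching solvent control.
4. Failing that, mix it in with the reporter, keeping DMSO at about 1% or less.

Keep kanamycin as your fully dark control and spotted thiostrepton as your poorly diffusing one. If broth works, use it for real colonies too, since agar could hide producers in the same way. Image partial hits before discarding them.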